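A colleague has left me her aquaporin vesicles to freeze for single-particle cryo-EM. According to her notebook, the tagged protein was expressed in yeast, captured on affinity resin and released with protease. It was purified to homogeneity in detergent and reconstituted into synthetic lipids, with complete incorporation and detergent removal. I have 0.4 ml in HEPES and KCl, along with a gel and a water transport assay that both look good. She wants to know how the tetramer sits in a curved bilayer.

Resin, protease and vesicles together make me stop and think. When vesicles are captured directly from sonicated cells, the eluate can give weak contrast however well the resin was washed. The likely culprits are leftover proteins, protease and little fragments. For such a sample I would run a sizing column and freeze the void peak, leaving the smaller material behind.

Here, though, the protein was purified to homogeneity before any of these vesicles existed. Cell debris and protease were already gone, the lipids were synthetic, and the aquaporin all went into membranes. The source of that background is absent. Another column would dilute the sample and risk losing some for no clear return, so I'll concentrate and freeze in the ordinary way.

First I'll get the plunger to 4 °C and 100% humidity and condense the ethane, so that the concentrated sample doesn't have to wait.

Then I'll spin the suspension at 10,000g for 2 minutes to remove any clumps. The supernatant goes into a 0.5 ml, 100 kDa filter until about 30 µl remains, with gentle mixing between short spins. I'll keep it on ice.

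Meanwhile I'll give R1.2/1.3 holey carbon grids 30 seconds of glow discharge at 15 mA. Some will have ultrathin continuous carbon, because I can't predict how readily these liposomes will enter open holes.

For each grid I'll pipette on 2.5 µl, let it sit for 5 seconds, blot and plunge. I'll begin with a single application and vary the blot between 2 and 5 seconds across the set.

At screening I'll look for intact vesicles, a useful number per hole and ice just thick enough to hold them. Whichever support and blot time do best will go forward to a short collection, and I'll check the 2D averages for tetramers before booking a longer one.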